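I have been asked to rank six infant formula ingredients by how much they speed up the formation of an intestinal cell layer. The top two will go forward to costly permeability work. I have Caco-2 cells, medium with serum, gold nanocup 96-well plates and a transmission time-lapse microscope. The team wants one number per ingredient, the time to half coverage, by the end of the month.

My ranking depends on detected area reflecting real coverage. Since the chip senses only what sits against it, poorly spread cells on plain gold could make my half-coverage times late and noisy. Seeding 10,000 to leave growing room would thin the signal further.

So I will lay down polyethyleneimine (PEI) to encourage attachment, using 50 µL of sterile 100 µg/mL solution for two hours at 37°C, blanks too. Two sterile water washes will remove the harmful surplus. Each ingredient needs its own baseline in warm medium after coating. Then I will swap in 20,000 cells in 100 µL of the same medium.

I will capture frames every 15 minutes over 72 hours, subtract mean cell-free background in the channel sucrose shifts most, and read off when area reaches 50%. Crystal violet will tell me whether plateaus mean full coverage.

PEI's record across labs is mixed, so I must first confirm that it beats bare gold here. It might also bind charged ingredients or conceal differences, so I will cross-check the ranking on collagen. Barrier claims must wait for the permeability work.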